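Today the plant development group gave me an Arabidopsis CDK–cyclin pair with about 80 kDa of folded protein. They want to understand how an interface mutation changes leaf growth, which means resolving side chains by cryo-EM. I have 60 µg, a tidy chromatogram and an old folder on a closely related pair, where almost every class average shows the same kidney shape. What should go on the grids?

Those repeated kidneys worry me, because they suggest that the relative lay on one face. Mine may do likewise however tidy its chromatogram is, and then the map would smear even in excellent ice. I can hardly afford the concentrations detergent often needs, and a 30° tilt of a lone view reaches just half of Fourier space.

So I will order the lysine-rich, cyclin B1-like cryo-EM additive peptide, 21 residues long, in time for the first session. I will dilute the complex to 0.4 mg/mL, add peptide to 200 µM on ice, and plunge 4 µL portions on holey gold. An untreated portion gets identical handling. I need that comparison because the additive has little track record and I cannot assume it works on plant proteins.

Before requesting a long run, I will take 500 or more movies per sample through 3D refinement and look for well-spread angles, even directional resolution and no streaks. Failing that, I will consider removing floppy domains, followed by detergent or tilt. Any stray density in the substrate groove could be my peptide.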